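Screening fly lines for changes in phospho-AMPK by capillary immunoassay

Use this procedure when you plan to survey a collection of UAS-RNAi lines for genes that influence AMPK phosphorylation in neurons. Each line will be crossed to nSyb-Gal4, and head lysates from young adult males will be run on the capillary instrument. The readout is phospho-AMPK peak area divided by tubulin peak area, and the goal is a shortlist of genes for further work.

Every screening sample comes from a fly that is both losing a transcript and expressing a hairpin. On western blots of young male heads, nSyb-Gal4 driving a hairpin with no fly target gives roughly two to three times the driver-only phospho-AMPK signal. Scoring against the driver alone could therefore fill your shortlist with irrelevant genes. Activation of the RNAi machinery is one possible cause, but remains unproven.

1. Cross nSyb-Gal4 to a non-targeting hairpin, matching the library background where possible. This is your scoring reference because it includes hairpin expression without an intended knockdown.

2. Drive two or three hairpins against unrelated genes. They indicate the spread between lines, although any of them may have a real effect of its own.

3. Keep driver-only and undriven flies. They detect effects of the driver or insertion alone, but cannot expose a rise that requires expression.

4. Before screening, run about six samples each of driver-only flies, the driven non-targeting hairpin and driven UAS-GFP or UAS-lacZ. This checks the size of the rise on your instrument, since the figures above come from conventional blots. The last group shows whether related overexpression or Gal4-driven CRISPR screens also need a driven neutral control.

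5. Include the controls in every run, and divide each candidate's normalized signal by the non-targeting mean from that run. This keeps the shared rise out of the score.

6. Record candidates within the driven-control spread as unresolved, because such values neither support nor exclude a role. Do not promote them on qPCR or a second hairpin. The former confirms only that the transcript fell, and the latter can reproduce the artifact.

7. Shortlist lines that repeatedly read clearly above the non-targeting hairpin and the control spread. These are probably gene-specific, so take them on to RNAi-resistant rescue.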